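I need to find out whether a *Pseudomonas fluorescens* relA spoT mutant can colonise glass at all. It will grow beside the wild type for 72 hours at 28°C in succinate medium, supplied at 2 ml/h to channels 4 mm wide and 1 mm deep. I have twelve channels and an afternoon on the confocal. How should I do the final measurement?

I would be judging association from overlap in a picture, and pictures readily turn neighbours into partners. A protein on one kind of membrane pit can seem to belong to another kind, simply because the pits adjoin.

For me, the false partners would be the glass and any cells that have sunk onto it. Less than 1 mPa of shear may never move them, so I could report weak colonisation where there is none.

I must flush before imaging. I'll spend a few wild-type channels finding a higher flow that sweeps out drifting cells but spares established structures, then give all the others that rate for an identical time, at 28°C. Back at 2 ml/h, I'll stain with SYTO 9 and propidium iodide. I'll claim colonisation only if living clumps have stayed put.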